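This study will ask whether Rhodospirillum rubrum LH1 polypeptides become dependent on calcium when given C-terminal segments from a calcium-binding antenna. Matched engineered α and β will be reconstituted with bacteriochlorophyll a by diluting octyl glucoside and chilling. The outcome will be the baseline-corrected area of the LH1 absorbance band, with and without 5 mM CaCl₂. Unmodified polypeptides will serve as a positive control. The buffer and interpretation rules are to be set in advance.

Run the primary comparison near 0.02 M ionic strength, in buffer with no background salt. Rhodobacter sphaeroides chimeras with Thermochromatium tepidum ends assemble weakly without calcium at that level, but can appear wholly dependent on it by about 0.06 M. The Rhodospirillum pair may behave similarly.

The buffer will be 50 mM Tris, pH 8.5. Phosphate is excluded because it precipitates calcium. Every condition will be listed with its ionic strength, I = ½Σcz², summing molar concentration times squared charge for all ions, including buffer and chelator.

Duplicate primary samples will contain no addition (0.014 M), 5 mM CaCl₂ (0.029 M), or 15 mM NaCl (0.029 M). Comparing the last two isolates calcium's contribution. Secondary duplicates will contain 45 mM NaCl with and without calcium to measure salt sensitivity. The unmodified control will verify the reagents only, and buffer suitability will be judged on the engineered pair.

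If either low-salt calcium-free condition yields LH1, we will classify any calcium gain as enhancement. If neither does, we will conclude only that calcium-free assembly was undetected at those ionic strengths.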